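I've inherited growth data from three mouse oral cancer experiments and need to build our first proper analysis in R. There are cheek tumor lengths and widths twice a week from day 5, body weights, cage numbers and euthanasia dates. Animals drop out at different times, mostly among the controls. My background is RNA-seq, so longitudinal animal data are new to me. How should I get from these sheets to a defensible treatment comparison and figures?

I'd use a mixed model of log tumor volume as the main comparison, supported by time to endpoint. Build one table with a row per mouse per day, and another with each mouse's experiment, cage, arm, exit date and exit reason. Calculate volume as length × width²/2, and plot every mouse to catch errors.

Cheek calipers include normal muscle, so readings around 100 mm³ can be almost no tumor, which flattens growth curves. Don't calculate fold-change from early readings, or use them to exclude mice or adjust for baseline. Compare later absolute volumes instead.

With lme4 and lmerTest, start from log(volume) ~ treatment * day + experiment * day + (day | mouse) + (1 | cage), using IDs unique across experiments. Fit from a common day per experiment when control tumors are clearly large, and check sensitivity to that choice. Use emmeans to compare arms, with confidence intervals, on a prespecified later day while most controls remain. Growth rates from emtrends are secondary, since calipers tend to understate change. Use splines if trajectories bend, drop cage if its variance is zero, and check that the effect holds in each experiment. For zeros, add a small constant and check sensitivity to it.

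Dropout is the main trap, because losing the largest controls flattens their mean curve. The model handles removal driven by recorded size reasonably well, so keep those mice and never carry values forward. If many left for weight loss, consider a joint model.

For survival, use a Cox model stratified by experiment, counting humane endpoints as events and censoring scheduled harvests.

Show individual curves by experiment, model estimates while controls remain, Kaplan-Meier curves with numbers at risk, and percent weight change.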